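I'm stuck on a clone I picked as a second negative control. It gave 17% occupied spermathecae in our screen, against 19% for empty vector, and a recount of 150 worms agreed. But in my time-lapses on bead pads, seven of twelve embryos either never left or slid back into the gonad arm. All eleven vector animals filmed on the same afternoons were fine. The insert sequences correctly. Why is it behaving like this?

The likeliest explanation is that your clone has a real transit defect that shows when the worms are immobilized. Your screen scores animals that were crawling until you mounted them, and body wall contractions may help push embryos out of a weak spermatheca. That mechanism is uncertain, and the knockdown could instead make them sensitive to the compression of a bead pad. Seven of twelve against none of eleven is unlikely to be chance (about p = 0.005 by Fisher's exact test), and the matched vector animals argue against generally bad mounts. I'd stop using it as a negative control.

Occupancy is also a snapshot that depends on both how often oocytes enter and how long they stay. An embryo that slides back leaves an empty spermatheca, and fewer ovulations can offset longer stalls. You can therefore get 17% from a quite abnormal tissue, and recounting will only give the same number more precisely.

Less likely, the filmed animals differ in age or RNAi strength from the screened ones, for example if you film first ovulations but screen older adults.

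To separate these, take clone and vector animals from one RNAi batch at the filming age and score them blind. Look at about 20 of each by DIC immediately after mounting, checking for embryos in the gonad arm, misshapen eggs or fragments, and fewer embryos in the uterus. Also single ten of each and count eggs laid over four hours. Abnormalities or slower laying mean the defect exists on the plate. If both look normal, describe the clone as defective under immobilization, and film on softer pads with light anesthetic. A defect that disappears there points to compression, one that persists fits loss of movement, and one confined to the youngest adults points to staging.

Correct sequence confirms the clone's identity, but doesn't make it inert. Check the insert for close matches to paralogs, then confirm with a nonoverlapping fragment or a mutant. Meanwhile, use a control targeting something absent from the worm, such as luciferase, avoiding GFP if you image GCaMP. Keep using occupancy to pick hits, but film your other negatives before dropping them, since it's unclear how often the count misses a defect. Start with paralogs and pathway partners of hits, and treat unfilmed genes as unresolved.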